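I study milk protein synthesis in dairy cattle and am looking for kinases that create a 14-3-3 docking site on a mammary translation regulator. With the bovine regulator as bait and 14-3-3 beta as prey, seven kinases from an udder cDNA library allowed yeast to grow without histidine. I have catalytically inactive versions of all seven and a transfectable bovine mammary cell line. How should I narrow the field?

Most people would plate the inactive versions and reject any kinase that still gives colonies. That can cost you a real candidate. Many kinases bind 14-3-3, and one that also touches your bait may link the pair well enough for growth, concealing any phosphorylation it performs.

Run those plates with empty-prey controls, but remove only irreproducible or prey-independent hits. Where the inactive version grows, leave phosphorylation undetermined. Check prey binding by co-immunoprecipitation, remembering that a binder can still modify the bait.

Let the mammary cells decide. Transfect the regulator with active kinase, inactive kinase or vector, and confirm similar expression. Immunoprecipitate it and divide its phosphoprotein stain signal by its total protein signal. From equivalent lysates, measure the fraction retained on immobilized 14-3-3 beta. Pursue every kinase whose active version exceeds both controls in both assays by more than replicate scatter, regardless of its plates.

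Call negatives "not detected", since the stain can overlook one site. Proving a docking site will then take a non-phosphorylatable bait mutant.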